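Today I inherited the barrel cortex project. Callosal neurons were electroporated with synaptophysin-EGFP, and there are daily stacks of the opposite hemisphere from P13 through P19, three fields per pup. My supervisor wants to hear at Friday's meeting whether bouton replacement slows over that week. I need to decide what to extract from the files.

Can I recognize yesterday's bouton? At this age I cannot, because puncta, large ones included, shift, divide and fuse within minutes. Each relocation would look like replacement, and since younger puncta travel farther, I could manufacture the very slowdown we are looking for.

On Friday I will show each field's count per volume and its percentage change, labeled as net change. I will also request movies at each age, with stacks 30 seconds apart for up to half an hour. The daily overcount is unquantified, but movies will let me follow individuals and check their mobility.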